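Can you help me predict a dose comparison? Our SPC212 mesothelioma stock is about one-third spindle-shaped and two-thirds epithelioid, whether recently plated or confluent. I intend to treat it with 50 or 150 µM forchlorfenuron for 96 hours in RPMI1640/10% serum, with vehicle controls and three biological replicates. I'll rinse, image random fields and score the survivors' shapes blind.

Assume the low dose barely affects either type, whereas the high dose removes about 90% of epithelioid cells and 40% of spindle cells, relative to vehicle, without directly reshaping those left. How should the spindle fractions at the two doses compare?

Spindle cells should make up about 33% of the survivors at 50 µM and about 75% at 150 µM. The low dose should look like vehicle, while the high dose should leave a much sparser culture dominated by spindle cells.

Take a vehicle sample of 300 cells, with 100 spindle and 200 epithelioid. The low dose leaves those numbers essentially unchanged. The high dose leaves 60 spindle and 20 epithelioid cells, so the spindle fraction is 60 out of 80. The spindle-to-epithelioid ratio moves from 1:2 to 3:1, even though total cell number falls to about 27% of vehicle.

Thinning a culture can itself change cell shape, because cells with free space often look more elongated than crowded ones. That would matter if your line's appearance depended on density, but your stock has the same proportions when recently plated and when confluent. Density is therefore unlikely to contribute much to a shift this large. The rinse removes detached cells, leaving the attached survivors you intend to score.

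Image more fields at 150 µM to score a few hundred cells per replicate, and treat the three biological replicates as your units of comparison. Report cells per area for each shape alongside the percentages. That will show that the spindle fraction more than doubles while spindle numbers fall by 40%, as expected from preferential loss of the epithelioid cells.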